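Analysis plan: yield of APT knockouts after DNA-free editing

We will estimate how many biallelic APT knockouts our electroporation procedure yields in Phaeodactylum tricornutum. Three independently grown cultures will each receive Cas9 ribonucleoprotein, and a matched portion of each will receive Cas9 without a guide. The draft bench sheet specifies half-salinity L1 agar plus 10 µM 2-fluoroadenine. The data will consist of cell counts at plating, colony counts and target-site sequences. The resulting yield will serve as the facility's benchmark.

The draft selection agar contains no adenine, and this would set the benchmark too low. We will amend it to include 5 µg/ml adenine, which substantially raises the recovery of newly made APT knockouts without compromising selection. The mutants' lack of the salvage enzyme and the toxicity of adenine to wild-type cells both appear to favour omission, but neither is a reliable guide to recovery. Media will therefore be judged on freshly edited cells.

The work will proceed as follows.

1. All samples will spend two days in nonselective medium to allow existing APT protein to decline.
2. The primary medium will contain 1.53 mg/L 2-fluoroadenine and 5 mg/L adenine, weighed as the free base.
3. The first electroporation will serve as a pilot and be divided equally between the primary and draft media. Its guide-free partner will be divided in the same way.
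4. A small aliquot of each sample will go on plain agar to assess viability, because adenine would distort that reading. All remaining cells will be plated under selection at several recorded densities.
5. Colonies will be counted no earlier than day 14, on the same day for both media, using densities that give separate colonies without background growth.
6. Randomly chosen colonies from each medium will be restreaked and genotyped at both alleles.
7. Yield will be calculated as (colonies × fraction confirmed as biallelic knockouts) ÷ cells plated.

Guide-free selection plates must remain clear. If they do not, we will check the drug and plating density before interpreting that run.

We will report the yield on the primary medium for each culture, together with the mean and range. The pilot's two yields will be shown side by side, since there is little direct evidence on how large a gain to expect. The adenine dose and recovery period will be described as working conditions, and the benchmark will apply only to this species and marker.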